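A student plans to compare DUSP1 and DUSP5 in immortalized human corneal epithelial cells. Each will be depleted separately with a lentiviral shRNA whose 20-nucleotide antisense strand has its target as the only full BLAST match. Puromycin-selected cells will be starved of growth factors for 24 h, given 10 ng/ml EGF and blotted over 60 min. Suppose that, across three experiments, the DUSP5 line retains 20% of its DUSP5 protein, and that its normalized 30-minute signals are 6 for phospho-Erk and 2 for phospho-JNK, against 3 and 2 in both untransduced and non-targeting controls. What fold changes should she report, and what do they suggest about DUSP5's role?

Let's put the ratios up first. For phospho-Erk we have 6 divided by 3, and for phospho-JNK we have 2 divided by 2. The untransduced and non-targeting controls agree, so transduction and selection have not visibly shifted either signal.

Could the DUSP5 hairpin also be suppressing its relative DUSP1? A unique full BLAST match argues against direct cleavage of that transcript, although partial pairing can still cause some repression. To change our reading, DUSP1 would have to fall far enough to explain much of a doubling in phospho-Erk. But DUSP1 acts on JNK and p38 at least as readily as on Erk, so we would expect a loss that large to raise phospho-JNK too, and it stays at 2. Meanwhile, DUSP5 is down by 80% and is known to prefer Erk, which accounts for both observations. Substantial cross-silencing is therefore unlikely, and her separate DUSP1 knockdown will show what losing that enzyme looks like in these cells.

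She should report a twofold phospho-Erk signal, meaning a 100% increase, and a 1.0-fold phospho-JNK signal, meaning no change, relative to either control at 30 minutes after EGF, with 80% depletion of DUSP5 protein. We can read this as evidence that DUSP5 normally restrains EGF-induced Erk phosphorylation in these cells, with no detectable effect on JNK at that time.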